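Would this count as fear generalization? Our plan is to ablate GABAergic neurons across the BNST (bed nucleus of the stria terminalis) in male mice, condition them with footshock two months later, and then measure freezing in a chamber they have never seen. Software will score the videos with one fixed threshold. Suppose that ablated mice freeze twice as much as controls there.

Best answer: Observer bias is the obvious objection, but automatic scoring deals with it.

The harder problem is that you take away inhibition for weeks and then equate not moving with being afraid. Poorly restrained circuits can seize, leaving an animal motionless during the event and afterwards.

Your software would call all of that freezing. If it happened chiefly in the new chamber, it would look just like fear spreading to a safe place.

So that result alone wouldn't establish generalization. This ablation can make mice epileptic within a month or two, probably because the posterior basolateral amygdala escapes control, and unfamiliar places appear to bring on seizures. Record video-EEG in both groups, from several days beforehand through conditioning, transfer and the test itself. Inspect each freezing bout for spikes or large discharges followed by flattening. Report who seized, and rescore with those events removed up to EEG recovery, showing both versions. Even a surviving difference might reflect chronic epilepsy, so say that when you report it.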